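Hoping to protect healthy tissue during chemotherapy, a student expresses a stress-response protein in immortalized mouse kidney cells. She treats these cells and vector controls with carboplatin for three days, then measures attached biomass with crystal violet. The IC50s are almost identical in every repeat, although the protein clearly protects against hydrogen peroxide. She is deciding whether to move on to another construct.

**1. Why should she compare 120 hours of carboplatin with 72 hours before abandoning the construct?**

Substantial protection may be invisible on day three. The likely reason is that lethally injured cells stop dividing well before they detach, and crystal violet stains them anyway. She should run both durations together at least three times, seeding sparsely enough for continued growth and including lower doses. After normalizing to each line's untreated wells, she calculates IC50(construct)/IC50(vector) at both times.

**2. Don't her consistent repeats and the peroxide result show that the assay works?**

They show that it is reproducible and can detect protection from peroxide. Neither establishes that carboplatin's much slower injury has had time to play out.

**3. How should she interpret the new data?**

If protection appears late, she should exclude unequal growth and seek confirmation, such as reduced caspase-3 cleavage at 120 hours. If the curves still match, she reports no detectable protection at either duration. Support for this timing effect is sparse and comes from cancer cells, so either outcome is possible.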